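Sorting bacterial genes into working and broken copies is often done by asking whether a repeat preserves the reading frame. The shortcut can admit inactive copies: for unexplained reasons, a single added amino acid may disable a full-length enzyme.

Surveys of edited essential genes can be similarly optimistic. Harmful variants remain detectable soon after editing, probably cushioned by surplus enzyme, and drop out only after more generations. In each case, passing a preliminary test is mistaken for meeting the full requirement.

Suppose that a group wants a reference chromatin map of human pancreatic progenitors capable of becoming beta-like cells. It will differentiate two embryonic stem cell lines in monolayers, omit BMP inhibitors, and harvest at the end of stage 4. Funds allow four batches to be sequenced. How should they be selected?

PDX1/NKX6.1 staining would be the preliminary test here, like an open frame or early survival, and endocrine differentiation is the full requirement. Selecting on the stain alone risks publishing intestinal features as hallmarks of competence. In cultures without BMP inhibition, the double-positive cells themselves can express intestinal genes and yield very little C-peptide, so sorting them would not solve the problem.

Stain CDX2 alongside both markers, and shortlist batches whose double-positive cells are abundant and mostly CDX2-negative. If none qualifies, try 50 ng/mL Noggin across stages 2–4. Even a clean profile is provisional, as early LDN193189 gives one without improving endocrine output. Store the harvested material, induce sister wells, and sequence only batches whose sisters give good C-peptide+/NKX6.1+ yields.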